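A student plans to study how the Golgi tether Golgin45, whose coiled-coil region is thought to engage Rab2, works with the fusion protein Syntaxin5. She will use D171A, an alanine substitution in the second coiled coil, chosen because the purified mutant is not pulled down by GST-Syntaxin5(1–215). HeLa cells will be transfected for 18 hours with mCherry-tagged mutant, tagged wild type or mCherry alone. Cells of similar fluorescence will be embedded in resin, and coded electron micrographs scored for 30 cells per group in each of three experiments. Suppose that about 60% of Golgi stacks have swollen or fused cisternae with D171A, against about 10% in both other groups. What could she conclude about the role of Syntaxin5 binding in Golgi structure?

Let's start with what alanine substitution relies on. It works best on stable proteins, where removing an exposed side chain deletes one contact and leaves the fold intact. Here we have a coiled coil that may also bind Rab2, so could we be losing that interaction, or Golgi targeting, too?

For that, we would need to destabilise the coil or hit a shared binding surface. Aspartate is poorly suited to a coiled-coil core and is probably exposed, while alanine favours helices, so unfolding is unlikely. A shared contact is possible, but nothing here points to one. A mutant that missed the Golgi would also more likely be inert than produce a sixfold effect. The mCherry images will show targeting, and a Rab2 pull-down would confirm specificity.

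We might also suspect overexpression or fixation, but similarly expressed wild type, processed identically, stays at the 10% background.

So she can reasonably conclude that D171A disrupts Golgi structure, supporting a role for Golgin45–Syntaxin5 binding in keeping cisternae normally shaped and separate. Because endogenous Golgin45 remains, we would describe this as a dominant effect, probably through competition with the normal protein. How the interaction restrains swelling or fusion remains open.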